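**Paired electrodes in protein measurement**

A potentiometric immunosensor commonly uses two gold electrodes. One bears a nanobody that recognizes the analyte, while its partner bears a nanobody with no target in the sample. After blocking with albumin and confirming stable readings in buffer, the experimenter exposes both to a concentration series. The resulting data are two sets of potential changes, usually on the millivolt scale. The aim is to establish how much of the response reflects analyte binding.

Immediate subtraction can give the wrong response size, or suggest binding where none occurred. Even an albumin-blocked control may rise in potential after meeting proteins that subsequently rinse away. Subtracting this rise exaggerates a downward binding signal and conceals an upward one. Neither protein-free blanks nor measurements of retained mass give warning.

Controls must therefore be challenged with analyte-free matrix and the entire analyte range. Unless they remain within blank variability, condition every electrode, sensing and control alike, in 10 nM lysozyme in 1× PBS overnight at 4 °C. Follow with a 1× PBS rinse and 15 minutes in blank sample buffer at room temperature. Rinse and measure the baseline in 0.001× PBS, and repeat that readout after each 15-minute sample incubation at physiological ionic strength.

Inspect the individual traces before taking any difference. Only the sensing electrode should follow concentration. The mechanism is unknown and the evidence comes from one surface chemistry, so repeat the challenge after treatment. Assays for lysozyme or egg residues require a different blocker.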